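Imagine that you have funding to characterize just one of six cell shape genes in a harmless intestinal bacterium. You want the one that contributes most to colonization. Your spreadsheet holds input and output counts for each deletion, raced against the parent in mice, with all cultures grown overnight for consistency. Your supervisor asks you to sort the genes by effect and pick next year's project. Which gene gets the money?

You cannot safely choose yet, because your best candidate could be sitting last. Certain shape mutants recover their appearance once they stop dividing, and dosing them then can understate their disadvantage more than tenfold. How often that happens is unknown, so look at all six both growing and resting.

Before discarding a candidate, race it again with both competitors exponential, alongside a stationary pairing at the same viable dose. Divide output mutant-to-parent ratios by each dose's plated ratio, and compare those indices on a log scale. Then rank the genes within each phase, and choose with both rankings in view.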